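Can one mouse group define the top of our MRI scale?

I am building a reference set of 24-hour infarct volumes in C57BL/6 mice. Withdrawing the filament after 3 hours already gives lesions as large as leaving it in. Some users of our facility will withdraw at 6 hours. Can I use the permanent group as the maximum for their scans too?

**Best answer:** Leave the top of the scale open. Reflow can stop helping and then, hours later, start harming, so permanent occlusion sets no maximum. In spontaneously hypertensive rats with a snare, expect release at 2 to 4 hours to match it, but release at 6 hours to give roughly half again as much infarct at 24 hours. Support is thin and varies between labs, and mice may differ. Before fixing your range, scan a 6-hour withdrawal group with confirmed reflow alongside permanent animals, all 24 hours after occlusion begins.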